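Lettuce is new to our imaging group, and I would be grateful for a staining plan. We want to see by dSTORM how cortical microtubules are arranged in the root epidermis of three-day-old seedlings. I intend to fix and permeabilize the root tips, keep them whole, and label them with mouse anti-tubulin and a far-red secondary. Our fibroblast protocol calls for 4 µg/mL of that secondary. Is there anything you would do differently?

Use about a hundredth as much secondary. In whole-mount Arabidopsis roots, excess fluorescent secondary raises background and worsens localization. Animal-cell doses of 1-10 µg/mL can leave no clear filaments, though that comes from bench experience without a matched comparison. Assume lettuce behaves similarly, and take the Arabidopsis amounts as starting values: 1.0 µg/mL primary and 0.04 µg/mL secondary. Labs differ in their results, so stain a few sibling roots with 0.1 and 4 µg/mL secondary too. Expect the dilute roots to localize better, and adopt the most precise condition that keeps filaments unbroken.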